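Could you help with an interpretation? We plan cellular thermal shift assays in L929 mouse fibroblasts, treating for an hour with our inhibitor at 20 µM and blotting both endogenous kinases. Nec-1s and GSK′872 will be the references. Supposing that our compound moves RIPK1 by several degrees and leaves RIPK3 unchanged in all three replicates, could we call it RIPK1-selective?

Your claim would rest on the absence of a secondary effect of binding. Tests of that sort overlook anything that acts without producing the effect. A phage, for instance, can multiply in a bacterium yet never spread through agar well enough to form a plaque, so a real host goes unlisted. Your plaque is the RIPK3 shift, and without it a dual inhibitor would pass as selective.

So you could claim only RIPK1 engagement. GSK′872 itself, a proven binder, doesn't detectably shift cellular RIPK3, for unknown reasons, and so can't validate your negative. Test recombinant mouse kinase domain by dye-based melting, from 30 µM compound downward, and by kinase assay. If GSK′872 registers in both and yours in neither, yours probably spares that domain.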